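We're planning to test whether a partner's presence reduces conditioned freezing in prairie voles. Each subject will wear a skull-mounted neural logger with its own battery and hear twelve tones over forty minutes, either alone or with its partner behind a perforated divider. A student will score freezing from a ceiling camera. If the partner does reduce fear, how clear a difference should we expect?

Before predicting that, consider that your recorder rides on the body whose movement you are measuring. Equipment that burdens an animal can change how it rests, and if that rest resembles the response of interest, the video may no longer hold the information needed to separate them.

Mice with wireless headstages, even adult males, can hold still with the device propped against the floor or wall, nose down or head tilted, probably because of its weight. They could be freezing or resting. For voles this is only a suspicion, but a calm animal leaning its logger on the divider would be scored as afraid. That would shrink your difference, and you might conclude that the partner does little.

So I would expect a clear answer only if freezing proves scorable, and your student's eye cannot guarantee that. Before committing the cohort, film habituated, unconditioned voles for the full forty minutes with and without the logger. Include a side view, since propping can be hidden from above, and compare locomotion, immobility and propping time. If the logger causes propping or adds more immobility than ordinary daily variation, try a lighter, lower, better-centered assembly and film again. Should the ambiguity stay common, take the freezing comparison from separate voles without loggers, run identically, and use the equipped animals to compare neural activity during tones with baseline.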